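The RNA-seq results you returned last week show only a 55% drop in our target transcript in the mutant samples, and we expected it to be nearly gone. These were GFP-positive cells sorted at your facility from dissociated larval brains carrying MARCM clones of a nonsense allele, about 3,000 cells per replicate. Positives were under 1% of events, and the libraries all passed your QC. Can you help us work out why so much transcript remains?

The likeliest explanation is incomplete nonsense-mediated decay. A nonsense allele can retain 45% of its transcript and still be a functional null. Sort contamination or falsely labeled clones may contribute, and library QC would not detect either.

The quickest check is to count mutant and wild-type reads at the mutation in each replicate's existing alignments.

- Almost entirely mutant reads mean the transcript is surviving decay, which is especially likely if the stop lies near the end of the coding sequence. Stain clones with an N-terminal antibody, if available, to look for truncated protein.
- Substantial wild-type reads suggest unlabeled cells or ambient RNA, a real risk with positives under 1%. Look for markers your clones should lack. Most neighbors are heterozygous, so against a fully wild-type control, contamination alone would have to be heavy or come from cells that express the gene strongly.
- Wild-type reads without foreign markers suggest RNA inherited from before recombination, mainly in small clones, or GFP-positive cells that aren't homozygous. Inducing earlier helps with inherited RNA. Central brain neuroblasts can also silence tub-GAL80 without recombination, giving green heterozygous lineages that pass any GFP gate. Estimate their share by dividing neuroblast clones per lobe in uninduced brains by the count in induced ones.

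If coverage is thin, sequence an RT-PCR amplicon across the site. Should a new sort be needed, we would use purity mode, strict singlet and viability gates, and a GFP-negative control, then reanalyze an aliquot. If false clones are common, add a GAL4-independent RFP distal to the FRT on the GAL80 arm so we can collect green cells that have lost it. Send us the mutation's position and the control genotype, and we can start with the reads.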